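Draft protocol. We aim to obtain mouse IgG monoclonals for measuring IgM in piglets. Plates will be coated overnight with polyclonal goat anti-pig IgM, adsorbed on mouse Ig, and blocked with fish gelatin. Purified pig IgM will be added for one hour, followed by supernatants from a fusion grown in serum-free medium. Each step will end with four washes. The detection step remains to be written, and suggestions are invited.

Comments. Bovine immunoglobulin from the medium would be most people's first concern in a livestock assay, but these cultures are serum-free. What remains is that the samples include the same kind of molecule as the antigen, from a different mammal. Recognition often crosses species boundaries, so a sandwich can assemble with its middle layer missing and still give a full signal.

Mouse IgM could thus join the goat coat directly to an anti-mouse conjugate, swelling the hit list with clones that have no affinity for pig IgM.

Anti-human IgM serum can do this after adsorption on mouse Ig, probably because antibodies to conserved μ epitopes escape an adsorbent made chiefly of IgG. A strong positive may then be simply an IgM producer. Whether your anti-pig serum does so needs testing, so complete the protocol as follows.

1. Using anti-mouse Ig-HRP adsorbed on pig IgM, test irrelevant mouse IgM and IgG at supernatant-like concentrations, omitting antigen and coat in turn. An IgM signal requiring only the coat indicates cross-capture.
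2. Screen with that conjugate and, in parallel, with protein G-HRP, which leaves mouse IgM unseen.
3. Coat the protein G plates with F(ab')2 capture antibody, because intact goat IgG binds this detector. Confirm that pig antigen alone reads at background.
4. Isotype the hits from either screen, and clone the IgGs whose signal disappears when pig IgM is left out.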